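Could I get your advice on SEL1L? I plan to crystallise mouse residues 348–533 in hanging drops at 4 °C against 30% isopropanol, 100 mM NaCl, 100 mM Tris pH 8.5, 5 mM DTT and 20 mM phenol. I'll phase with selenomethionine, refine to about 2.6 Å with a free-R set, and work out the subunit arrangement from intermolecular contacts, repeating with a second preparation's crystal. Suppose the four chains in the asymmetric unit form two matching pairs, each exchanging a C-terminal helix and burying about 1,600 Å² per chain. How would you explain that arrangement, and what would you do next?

The exchanged C-terminal helix is what catches my eye, because reciprocal exchange is the signature of domain swapping. Sel1-like repeats are stacked helical hairpins, so a terminal helix can readily pack against a partner's repeats much as it would against its own. Could 30% isopropanol have encouraged that? Possibly, and a second crystal from the same condition wouldn't tell us. But roughly 1,600 Å² per chain is well beyond a typical lattice contact, and you have the same interface twice in crystallographically independent settings. I would interpret the asymmetric unit as two copies of a domain-swapped homodimer, with the contacts between pairs probably being crystal packing.

First I'd confirm the connectivity with an omit map across the hinge, using the selenium positions to check the sequence register where possible. Then I'd examine the interface for conserved, buried hydrophobic residues.

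Next I'd measure the mass in ordinary buffered saline by SEC-MALS or analytical ultracentrifugation at several concentrations. You'd expect roughly 21 kDa for a monomer and 42 kDa for the dimer. I'd also delete the exchanged helix or mutate its contact residues, checking that the variants remain folded. A wild-type dimer that becomes monomeric with those changes would tie the solution behaviour to your crystal interface. After that, co-immunoprecipitation of differently tagged full-length SEL1L, with and without the mutations, would address whether cells use the same contact.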